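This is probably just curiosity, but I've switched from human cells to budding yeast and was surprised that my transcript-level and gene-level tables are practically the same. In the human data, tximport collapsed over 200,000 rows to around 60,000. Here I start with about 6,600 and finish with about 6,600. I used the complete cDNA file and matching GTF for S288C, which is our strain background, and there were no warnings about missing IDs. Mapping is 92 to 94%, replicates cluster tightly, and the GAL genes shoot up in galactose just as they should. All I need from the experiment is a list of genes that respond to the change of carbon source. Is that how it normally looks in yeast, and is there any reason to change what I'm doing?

Yes, that is normal for budding yeast, and there is no reason to change anything. Only about 5% of its genes have introns, alternative splicing is rare, and the standard S288C annotation lists essentially one transcript per gene. That leaves tximport almost nothing to collapse, and about 6,600 rows is what you should expect. Yeast transcripts do vary in their start and end positions, but the reference doesn't list those separately, and your question doesn't depend on them.

Carry on into DESeq2 with DESeqDataSetFromTximport(), setting your baseline carbon source as the reference level. An adjusted p-value below 0.05 is the usual cutoff. A carbon source switch can move a great many genes, so if the list is unwieldy, rank it by shrunken fold change from lfcShrink() and start with those changing at least twofold.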